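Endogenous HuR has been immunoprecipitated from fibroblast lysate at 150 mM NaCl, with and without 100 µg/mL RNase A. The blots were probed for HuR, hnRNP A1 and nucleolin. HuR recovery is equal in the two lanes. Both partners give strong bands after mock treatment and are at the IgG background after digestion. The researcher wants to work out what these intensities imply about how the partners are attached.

Begin with what produces a band. Partner signal is proportional to the amount of bait recovered multiplied by the amount of partner each bait carries. Dividing by bait signal therefore corrects for recovery.

Let P be the partner held through protein, A the partner held through accessible RNA, and S the partner held through shielded RNA. Mock treatment preserves all three, while digestion removes A. It follows that:

Retention = (partner/bait with RNase) ÷ (partner/bait without RNase) = (P + S) ÷ (P + A + S).

A high value cannot distinguish P from S. That ambiguity matters when a partner survives digestion, since tightly packed ribonucleoprotein particles can apparently hide their RNA at 150 mM NaCl. One would then also digest at 450 and 600 mM, with an undigested control for each.

Here, however, both partners fall to background while HuR is unchanged. After background subtraction, P + S is approximately zero, and because neither term can be negative, both are negligible. Additional salt conditions have nothing to resolve. The ordinary reading stands, and both associations should be reported as RNA-dependent.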